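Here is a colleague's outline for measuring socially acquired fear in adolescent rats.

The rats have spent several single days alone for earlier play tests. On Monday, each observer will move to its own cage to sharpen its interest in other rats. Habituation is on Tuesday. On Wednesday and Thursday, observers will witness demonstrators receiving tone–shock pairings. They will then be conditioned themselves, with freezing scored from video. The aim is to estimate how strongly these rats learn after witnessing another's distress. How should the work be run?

Most people would start as this outline does, by isolating the observers to make them more attentive. In young C57BL/6J mice with a history of 24-hour isolations, that can cost the very response being measured. Observers housed alone for about two days freeze less than group-housed observers, mainly during their own tone–shock trials. Isolation may reduce the boost from witnessing distress, or it may lower conditioning or freezing generally.

That finding cannot be assumed to hold in rats or on this longer schedule, so here it is a risk to check. As written, the plan could not distinguish modest learning from a housing effect, because every observer lives alone.

I recommend these changes.

1. Leave observers with their cagemates before and between sessions, and separate them only briefly for procedures.
2. Include observers that hear tones without demonstrator shocks, so that the contribution of witnessing distress can be estimated.
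3. Score the first tone-only responses separately from responses after the rat's own shocks begin. The former are the cleaner measure of socially acquired fear.

If you still want to use isolation, find out what it does in your rats first.

1. Randomize cages from one cohort to group or single housing, and run both arms together.
2. Give both arms clean cages 24 hours before habituation, so that a fresh cage is not peculiar to the isolated animals.
3. Within each arm, let half witness tone–shock pairings and half hear tones only.
4. Condition all observers with a shock that keeps freezing below ceiling, and compare freezing during those trials.

A drop mainly among isolated rats that witnessed shocks means that isolation reduces the observational boost. An equal drop in both exposure groups means a general effect.

Since the stated aim concerns learning, delete Monday's move and run the main experiment with group-housed observers.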